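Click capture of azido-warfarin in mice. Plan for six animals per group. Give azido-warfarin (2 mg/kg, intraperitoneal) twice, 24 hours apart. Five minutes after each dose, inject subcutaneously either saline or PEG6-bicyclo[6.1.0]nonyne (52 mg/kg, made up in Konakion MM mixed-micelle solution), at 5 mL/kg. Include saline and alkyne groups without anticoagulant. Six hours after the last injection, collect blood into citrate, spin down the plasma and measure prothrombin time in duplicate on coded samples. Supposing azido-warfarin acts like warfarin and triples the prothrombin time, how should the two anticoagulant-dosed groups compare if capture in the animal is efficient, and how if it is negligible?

Prothrombin time responds to the supply of functional clotting factors, particularly II, VII and X. It reports capture only indirectly, so anything else that restores their vitamin K-dependent carboxylation will give the same signal.

Your alkyne solution contains just such a thing. Konakion MM is a formulation of vitamin K1, the antidote to warfarin, normally at 10 mg/mL. Used undiluted at 5 mL/kg, it delivers about 50 mg/kg with each injection. Warfarin blocks vitamin K recycling, but abundant K1 is reduced through a warfarin-insensitive route and keeps carboxylation going. Could the dose be too small or absorbed too slowly to matter? That is very unlikely, since even a tenfold dilution would leave a substantial antidotal dose, and you give it five minutes after the drug, well before existing factors have decayed.

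If the alkyne captured nothing, those mice would therefore still make working factors, while the saline group would not. Your controls without anticoagulant cannot expose this, because extra vitamin K does not appreciably shorten a normal prothrombin time.

Expect the same result whether capture is efficient or negligible: roughly three times baseline with azido-warfarin plus saline, and near baseline with azido-warfarin plus the alkyne in Konakion. To test capture, formulate the alkyne in a vehicle without vitamin K, such as plain bile salt and lecithin micelles, and give that same vehicle to the comparison group. Efficient capture should then bring the time towards baseline, provided the product is inactive or cleared, while negligible capture should leave it tripled. Measuring the triazole product by LC-MS would confirm the chemistry.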